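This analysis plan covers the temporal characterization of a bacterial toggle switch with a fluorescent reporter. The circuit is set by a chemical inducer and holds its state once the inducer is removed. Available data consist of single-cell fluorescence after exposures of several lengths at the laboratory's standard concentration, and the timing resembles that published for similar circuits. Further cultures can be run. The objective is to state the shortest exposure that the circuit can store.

A minimum read straight from the existing series could be severalfold too long. A concentration adequate for continuous induction may be much too weak for a brief exposure, and a fivefold increase can reduce the requirement from hours to around 30 minutes. Agreement with published timing at the same dose does not establish an intrinsic limit. The evidence for the size of this gain is narrow, so we will measure it in this circuit.

1. We will fix the required switched fraction and the readout time in advance.
2. We will apply 1, 2.5, 5 and 10 times the standard concentration, each for 15, 30 and 60 minutes and for one duration known to work. The full range matters because a small increase can miss the threshold. Growth will be monitored at every dose.
3. Cultures will be washed twice and grown without inducer for several doublings. A parallel construct lacking the feedback repressor must return to off. If it does not, residual inducer or reporter could explain the signal, and that condition will not count as memory.
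4. We will calculate the fraction of cells exceeding a threshold set from uninduced cultures. Continuously induced cultures are a poor guide, because pulsed cells can be severalfold dimmer.
5. For each concentration, we will identify the shortest duration meeting the target. We will extend the grid until additional inducer brings no benefit or becomes toxic, then sample more finely near the boundary. The fraction may level off well below 100%.
6. We will follow persistence under the intended growth conditions, since retention can depend on how cultures are maintained.

Every reported minimum will carry its concentration, switched fraction and time since washout. Suitability for an application will be judged at the concentration that application supplies, because rapid switching at a high dose does not help to record a weak signal.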